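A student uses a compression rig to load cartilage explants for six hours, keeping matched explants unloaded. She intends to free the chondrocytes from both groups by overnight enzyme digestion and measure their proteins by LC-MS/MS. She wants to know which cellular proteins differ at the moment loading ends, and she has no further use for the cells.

1. What should she do when loading stops?

She should immediately mince both groups, fix them in 0.1% paraformaldehyde for 2 hours at 4°C, wash, and only then digest. Otherwise, the cells spend the night responding to isolation.

2. Why not digest briefly with a translation blocker?

Signaling and protein breakdown would carry on, draining short-lived proteins.

3. Will fixed explants give usable data?

They should, since mild fixation allows cell release and quantification of roughly 7,000 proteins. Preservation is approximate, so she should confirm that stress-induced HMOX1 is lower than in spare explants fixed after digestion.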